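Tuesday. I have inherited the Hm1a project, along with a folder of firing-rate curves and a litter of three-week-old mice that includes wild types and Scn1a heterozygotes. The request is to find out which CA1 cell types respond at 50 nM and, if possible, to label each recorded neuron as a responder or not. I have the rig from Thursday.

I can't exclude a response using those curves. Somatic steps probably skip the dendritic amplification that synaptic input receives, so rates can hold steady in an affected cell. I need synaptic drive that succeeds half the time, and I must leave it alone during wash-in.

I'll cut angled parasagittal slices, omit blockers, and record in whole-cell current clamp around −60 mV with at most 50 pA holding. Schaffer stimulation will recruit pyramidal cells and, through them, oriens interneurons. The alveus lets me bypass that relay.

Once ten shocks at 1 Hz give four to six spikes, I'll tape the dial, add Hm1a and count again. That probability change is my primary outcome. I expect increases in both wild-type populations despite inhibition, so pyramidal cells won't serve as my negative control.

Afterward I'll find the intensity that restores half-success and divide it by the starting value, looking for a ratio below one. I'll compare thresholds at matched probability using a 10 mV/ms criterion, then check them with 10 ms rheobase pulses, remembering that those can hide genotype differences.

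Labeling individual neurons is harder. With n independent trials per condition and probabilities p1 and p2, the change has standard error sqrt[(p1(1−p1) + p2(1−p2))/n]. That is about 0.22 with ten trials and 0.10 with fifty. I'll collect fifty and require a change beyond both two standard errors and my time-matched vehicle range. This rule is unvalidated, so I need to measure drift myself.

Heterozygous interneurons may respond normally while mutant pyramidal cells may not, so I won't infer NaV1.1 levels. Hm1a could also act on NaV1.2, NaV1.3 or upstream cells. I'll watch the fiber volley and field EPSP slope, and confine my claims to low-frequency input.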